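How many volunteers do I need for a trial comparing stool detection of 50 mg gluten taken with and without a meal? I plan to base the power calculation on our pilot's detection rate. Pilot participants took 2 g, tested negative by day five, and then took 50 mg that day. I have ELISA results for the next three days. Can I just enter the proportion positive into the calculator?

That proportion may be inflated. Peptides from 2 g can return after several negative days, a week or more after dosing, at levels typical of 50 mg. Your samples from days five to eight could reflect either dose, so mark the positives indeterminate. Your pilot cannot isolate the rate you need.

Repeat it with 50 mg first, after more than a week without gluten plus negative stools. Alternatively, since rebound frequency is poorly known, measure positivity c in identically screened and sampled people given only 2 g. Assuming independence, correct your observed rate q to (q − c)/(1 − c).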